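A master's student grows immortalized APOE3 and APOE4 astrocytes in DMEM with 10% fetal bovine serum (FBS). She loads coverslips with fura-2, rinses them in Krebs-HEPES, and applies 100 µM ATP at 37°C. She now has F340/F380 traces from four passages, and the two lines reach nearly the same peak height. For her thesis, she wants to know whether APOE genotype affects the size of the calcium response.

**1. Most people would run a t-test on the peaks and report no effect. Why could that mislead?**

The rinse removed serum. Within 2-5 minutes, APOE3 peaks climb to APOE4 levels, while APOE4 peaks hardly move. This erases a roughly 2.5-fold difference, and hurrying is no protection.

**2. How should she record instead?**

She should keep 10% FBS, from one lot, in the washes, the 20-30 minute de-esterification, the perfusate and the ATP solution. Krebs-HEPES at pH 7.4 is fine once serum is added. After subtracting background at each wavelength, she should compare peak minus resting F340/F380.

**3. How can she tell whether the bath explains her result?**

The evidence rests on one pair of lines, so she needs her own check. She should give parallel coverslips five minutes without serum, return some to serum for five minutes, and test the genotype-by-medium interaction over at least three passages. Only APOE3 peaks should rise and then fall back. She should repeat with another serum lot and check dye saturation if peaks stay equal.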